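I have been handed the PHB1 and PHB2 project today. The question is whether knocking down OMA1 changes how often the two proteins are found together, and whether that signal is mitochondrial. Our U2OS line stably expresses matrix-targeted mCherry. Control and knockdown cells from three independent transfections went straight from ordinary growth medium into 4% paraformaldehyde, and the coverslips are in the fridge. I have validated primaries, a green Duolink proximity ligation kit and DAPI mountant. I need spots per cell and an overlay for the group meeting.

Can I take count and location from the same cells? I would hesitate if they had been loaded with MitoTracker Red CM-H2XRos before fixation, because that can lower the number of PLA spots. In that case I would count on dye-free coverslips and stain parallel ones for location. But my red signal comes from mCherry, and these cells went into fixative without seeing any dye. That source of loss is absent, so I will use one set for both readouts as usual.

First I will set aside coverslips from each group for primary antibody omission. If we have cells depleted of one target, I will include them too, since they test specificity better.

Next I will permeabilize with 0.1% Triton X-100, block, and leave the primaries on overnight. The following day I will add the PLUS and MINUS probes, ligate, amplify and mount with DAPI. Control and knockdown coverslips will go through together so that batch differences cannot pass for an effect.

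At the confocal I will collect z-stacks through whole cells, with the same settings throughout. I will make maximum projections, choose one threshold using the negative controls, and apply it to every image. Spots per cell is total spots divided by the number of nuclei.

For location I will return to the single optical planes of those same stacks and overlay the spots on mCherry. A projection could make a spot above a mitochondrion appear to be inside it.

The knockdown might also change how much mitochondrial material each cell has, so I will segment the mCherry signal to get mitochondrial volume per cell. If that differs, I will report mean spots per cell divided by mean volume per cell alongside the raw counts. Finally, I will compare the groups using one mean per transfection, which gives me three replicates each.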